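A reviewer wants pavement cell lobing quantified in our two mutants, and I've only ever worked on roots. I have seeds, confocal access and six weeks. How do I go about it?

I would image cotyledons stained with propidium iodide and measure them with PaCeQuant, which is free in Fiji through the MiToBo update site. Assuming this is Arabidopsis, six weeks allows three staggered sowings.

1. Sow both mutants alongside their wild type on half-strength MS, stratify for two to three days, and grow the plates horizontally. Repeat weekly.
2. Take one cotyledon from each of about ten seedlings per genotype, seven days after germination.
3. Stain in 10 to 20 µg/ml propidium iodide for 10 to 15 minutes. The cuticle slows uptake compared with roots, so increase either if walls look faint.
4. Mount in water, abaxial side towards the coverslip. With a 20x objective, excite at 561 nm, collect 580 to 630 nm, and take 1 µm steps midway along the blade, avoiding the margin.
5. Project only the epidermal slices, segment, and check the outlines. PaCeQuant can miss or split large, highly lobed cells, making a more lobed mutant resemble wild type. Keep 20 to 30 complete pavement cells per cotyledon, excluding stomata and their small precursors.
6. If such cells are lost or a mutant seems unchanged, hand trace every complete pavement cell touching each image's diagonal, blind to genotype. If the methods disagree, use the traced solidity, circularity and area, noting that lobe counts cover only detected cells.
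7. Report lobe number, solidity, circularity and area. Compare seedling means, with sowing as a block.

Lobing increases as cells grow, so plot it against area to show whether the mutants simply have smaller cells. Take a few spare seedlings through the whole procedure early, and reserve the last fortnight for analysis.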